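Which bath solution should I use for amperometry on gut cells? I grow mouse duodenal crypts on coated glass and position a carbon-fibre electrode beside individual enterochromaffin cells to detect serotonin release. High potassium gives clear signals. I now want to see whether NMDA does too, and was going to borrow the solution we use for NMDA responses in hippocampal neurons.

Make sure your rinses and bath contain 1.2 mM Mg²⁺. The neuronal solution may omit it to unblock the receptor, and established crypts can then detach rapidly. Calcium does not reliably hold them, and tolerance in GLUTag cells is no guide.

Reduce bath Mg²⁺ only after counting crypts on spare coverslips before and after a complete mock recording and finding equally good retention. That check matters because the evidence is anecdotal and no safe minimum is known. Some channel block will remain, so silence does not prove that receptors are absent.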